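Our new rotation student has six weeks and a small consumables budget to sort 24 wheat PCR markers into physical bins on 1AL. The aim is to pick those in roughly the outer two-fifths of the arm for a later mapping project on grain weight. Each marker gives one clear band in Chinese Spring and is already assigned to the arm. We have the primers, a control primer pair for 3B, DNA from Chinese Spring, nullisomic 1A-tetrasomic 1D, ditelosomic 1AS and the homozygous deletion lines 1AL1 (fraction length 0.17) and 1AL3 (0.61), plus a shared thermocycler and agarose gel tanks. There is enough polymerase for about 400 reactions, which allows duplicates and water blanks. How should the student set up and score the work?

We want the outer two-fifths, and the 1AL3 breakpoint at 0.61 removes the outer 39 percent, so the stocks fit the question well. Fraction lengths are approximate, but a few percent either way hardly matters for choosing candidates. They also describe physical position, so we should not expect them to predict genetic spacing in the later project.

Can we afford everything in duplicate? Twenty-four markers on five DNAs, twice over, take 240 reactions, and two water blanks per marker bring us to 288. Running the 3B pair on each DNA, with a blank, across six batches adds 36. That leaves about 75 for repeats, and four or so plates fit easily into six weeks on a shared machine.

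Since we are scoring absence, a failed PCR could pass for a deletion. However, the 3B reaction checks each template, Chinese Spring checks each marker mix, and duplicates should catch an occasional failed tube. Amplification from 1B or 1D could hide a deletion, but it would show up as a band in the nullisomic-tetrasomic and ditelosomic lines. With the markers already assigned to the arm, we expect little of that. The deletions are also nested, so a band present in 1AL1 but missing from 1AL3 would flag an error. None of this calls for more stocks or multiplex optimization.

We can have the student proceed as planned, running each marker's full panel together and scoring it when duplicates agree, the 3B reactions work, Chinese Spring amplifies, and water, nullisomic-tetrasomic and ditelosomic lanes lack the band. Presence in both deletion lines places a marker between the centromere and 0.17, while presence in 1AL3 alone places it between 0.17 and 0.61. Markers absent from both lie beyond 0.61, and those are the ones we keep.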